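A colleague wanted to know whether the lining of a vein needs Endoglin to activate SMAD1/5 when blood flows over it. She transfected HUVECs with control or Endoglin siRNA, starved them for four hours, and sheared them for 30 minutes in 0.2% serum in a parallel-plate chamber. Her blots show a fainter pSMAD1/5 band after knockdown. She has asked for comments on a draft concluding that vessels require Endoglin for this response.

The conclusion needs an experiment on unstarved cells in 20% serum, sampled both early and late.

Shear signaling through ALK1 depends on BMP9 and BMP10 from serum. Multiplying circulating BMP9, roughly 0.5–15 ng/mL, by her serum fraction gives 1–30 pg/mL, below the half-maximal level of about 50 pg/mL. Such scarcity can make a ligand-capturing co-receptor seem indispensable. Knockdown blunts the 30-minute response in 0.2% serum, but has no detectable effect in 20%. After 24 hours in 20%, it raises pSMAD1/5.

She should grow both groups to confluence in M199 with 20% fetal calf serum, growth supplement and heparin, and keep every slide in it, static controls included. She should then apply 1 and 30 dyn/cm², ramping up gradually for long high-shear runs, and lyse separate slides at 30 minutes and 24 hours. Each knockdown is compared with its matching control, and "require" is justified only if the deficit survives in rich medium.

Her existing blots can serve as the ligand-limited comparison. The draft should also say that this HUVEC behavior is unconfirmed in vessels.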